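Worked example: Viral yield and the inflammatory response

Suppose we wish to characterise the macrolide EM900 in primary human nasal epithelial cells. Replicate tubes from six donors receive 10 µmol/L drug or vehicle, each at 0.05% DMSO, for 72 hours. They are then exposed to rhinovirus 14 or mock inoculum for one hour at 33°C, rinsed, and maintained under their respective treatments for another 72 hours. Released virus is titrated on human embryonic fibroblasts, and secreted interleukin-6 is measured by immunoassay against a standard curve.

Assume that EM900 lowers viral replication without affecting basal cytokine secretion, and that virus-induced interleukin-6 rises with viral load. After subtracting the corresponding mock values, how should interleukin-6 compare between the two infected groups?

I'll trace the interleukin-6 from the cells to the final number. It is made at a basal rate in every tube, with extra production where virus replicates. The rinse after inoculation removes what accumulated during pretreatment, along with most unbound virus and any cytokine in the inoculum, so I am mainly collecting the next 72 hours of secretion. Some will remain inside cells, stick to the tube, be taken up through receptors or be degraded. However, interleukin-6 is readily secreted and reasonably stable in medium, and these losses should take similar fractions in both groups. To erase the difference, the vehicle cultures would have to lose much more, and I see no reason why they should.

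Could six days in DMSO shift the baseline? It can affect cytokine secretion and infection at higher concentrations, but 0.05% is about 7 mmol/L, which epithelial cultures generally tolerate well. Both groups also receive the same amount for the same time, as do their mocks. It would have to interact specifically with EM900 to distort the comparison, which is unlikely.

I also wonder whether the more heavily infected vehicle cultures could die early and stop secreting. That would take extensive cell loss, whereas rhinovirus usually causes little destruction in primary airway cultures, and cytokine already released would remain in the medium. The immunoassay then converts that cytokine to a concentration against the standard curve, with no evident route for a macrolide to interfere. Finally, subtracting the mocks removes a basal contribution that is assumed equal, leaving the virus-induced part.

I therefore expect mock-subtracted interleukin-6 to be lower with EM900 than with vehicle, because less replication provides less stimulus. It will probably remain above zero if some replication persists, and its fall need not be proportional to the fall in titre.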